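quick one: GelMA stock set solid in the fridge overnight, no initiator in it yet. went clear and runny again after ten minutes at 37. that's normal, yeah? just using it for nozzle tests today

Yep, completely normal. GelMA sets in the cold and melts on warming, just like gelatin, and going clear and runny at 37 °C is exactly what it should do. You don't need initiator for nozzle tests.

For consistent strands, load it warm, clear any bubbles, and give the syringe 10 to 15 minutes at printing temperature, usually around 22 to 26 °C for a 10% stock. If it drips, go a degree cooler, and if it comes out lumpy or clogs, go a degree warmer. Flush the nozzles with warm water afterward, before it sets inside them.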